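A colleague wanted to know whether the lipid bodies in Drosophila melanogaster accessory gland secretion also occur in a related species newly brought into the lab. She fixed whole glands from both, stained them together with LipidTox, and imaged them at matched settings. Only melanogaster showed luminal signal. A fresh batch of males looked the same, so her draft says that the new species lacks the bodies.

The draft should say "unknown". An intact, fixed gland can shut dye out even when a relative stains well in the same dish. Her second batch would share any such barrier, and melanogaster validates only the reagents and imaging. How common this problem is remains unclear, but she can test her species directly.

The essential addition is to puncture fixed glands and stain with LipidTox at 1:50 in PBS for an hour. She should verify in transmitted light that secretion remains, then image near the opening. Punctured melanogaster glands will show whether the bodies withstand handling. Detergent is a poor substitute because it can remove lipid.

She should also examine the lumen by differential interference contrast (DIC) and stain opened glands with LysoTracker Deep Red at 1:100 for an hour, a chemically different label that is not lipid-specific.

If LipidTox now reveals the bodies, they are present. If both dyes leave exposed contents dark and DIC shows no similar bodies, she can report no detectable neutral lipid structures. Disagreement leaves the question open.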